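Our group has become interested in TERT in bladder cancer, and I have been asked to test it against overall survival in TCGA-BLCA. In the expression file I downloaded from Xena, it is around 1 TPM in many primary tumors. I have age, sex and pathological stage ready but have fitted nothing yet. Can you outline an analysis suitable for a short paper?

Those values arise when software aligns reads and credits them to annotated genes. For a scarce transcript, small differences in those rules can reshuffle patients. Standard TCGA versions of such a gene may correlate at just 0.4 or so, which a single hazard ratio would hide. That is not established for every scarce gene, so measure it for TERT.

Take both GDC STAR, supplied as log2(TPM + 1), and legacy RSEM, supplied as log2(normalized count + 1), from Xena. Neither needs logging again. Commit to STAR as primary today.

Intersect the primary tumors by patient, and by aliquot if identifiers permit. Record Spearman and Pearson correlations and median-split agreement. Within that set, turn each measure into (x − mean)/SD and enter it in a Cox model with age, sex and stage. Patients and any strata must be identical.

Your paper should give both per-SD estimates, intervals, agreement statistics and releases. Comparable estimates support robustness to these two pipelines. If they tell different stories, STAR remains the headline result, described as processing-sensitive, even if RSEM looks more exciting.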